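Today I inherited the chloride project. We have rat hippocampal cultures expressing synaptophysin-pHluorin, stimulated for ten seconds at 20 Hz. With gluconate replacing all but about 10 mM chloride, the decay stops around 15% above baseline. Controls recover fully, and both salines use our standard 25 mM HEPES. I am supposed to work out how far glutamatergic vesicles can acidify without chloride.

I could convert that plateau to a pH, but the number might hold only for this buffer. Once chloride is low, the pump appears to stop after a limited proton delivery, and trapped HEPES then governs the endpoint. Control vesicles overcome the same buffer load, so using identical HEPES settles nothing.

My priority is therefore to make chloride, gluconate and methanesulfonate salines at both 5 and 25 mM HEPES. Methanesulfonate adds no buffering of its own. Gluconate adds little on paper, but that arithmetic cannot replace the experiment.

I will switch solutions just before recording and set aside GABAergic boutons using a luminal VGAT antibody. After scaling baseline to zero and the end of the train to one, I will fit exponentials with free offsets. Separate runs with pH 5.25 MES applied right after the train will give acidification rates from the protected fluorescence.

If the offset goes away in low HEPES or methanesulfonate but acidification remains sluggish, I will assign only the slowing to chloride loss. The mechanism is inferred from thin evidence, so an offset in every substitute condition would send me to retrieval, free calcium and a real chloride requirement.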